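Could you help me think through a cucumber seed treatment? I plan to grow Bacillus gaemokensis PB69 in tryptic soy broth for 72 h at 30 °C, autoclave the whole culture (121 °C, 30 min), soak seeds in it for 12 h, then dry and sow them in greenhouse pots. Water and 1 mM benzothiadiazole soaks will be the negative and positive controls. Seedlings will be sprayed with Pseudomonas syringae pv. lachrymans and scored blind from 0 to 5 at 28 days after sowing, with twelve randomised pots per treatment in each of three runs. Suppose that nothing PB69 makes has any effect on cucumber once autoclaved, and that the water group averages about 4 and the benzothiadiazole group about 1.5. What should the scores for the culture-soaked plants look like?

If this experiment misled you with both controls behaving, the likeliest route would be that the culture-soaked plants scored lower and PB69 got the credit for something in the broth. Tryptic soy broth starts with about 30 g/L of solids, mostly casein and soy digests, and heating these can form cyclic dipeptides and browning products, some of which can affect plant defences. Neither water nor benzothiadiazole would reveal that contribution.

To change your answer, though, those leftovers would have to lower disease by perhaps a whole score point, weeks after a single soak. A cucumber seed takes up roughly 10 to 20 µL, so it carries well under a milligram of broth solids, much of it readily consumed by the seedling or soil microbes. That is negligible as fertiliser. Lasting priming by a trace component is possible, but your positive control is a potent inducer at a high concentration, and I would not expect ordinary broth residues to approach it.

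The other route is an effect on emergence. Salty, possibly alkaline spent medium could delay germination or feed seed-rotting organisms, leaving plants of a different age or a selected set of survivors at spraying. The salt concentration is modest and the exposure brief, so a large shift seems unlikely, and recording emergence and leaf stage would expose it. Surviving spores are also unlikely after 30 minutes at 121 °C in ordinary flask volumes.

Under your supposition, I would expect the culture-soaked plants to score about 4, roughly within half a point of the water group and well above 1.5. If they score clearly lower, you could not attribute that to PB69 from these three groups alone. An extra soak in uninoculated broth, incubated and autoclaved identically, would let you check whether the medium was responsible.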